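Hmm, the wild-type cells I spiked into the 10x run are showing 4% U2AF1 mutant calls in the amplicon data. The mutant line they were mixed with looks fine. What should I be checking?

Ambient RNA from the mutant line is my first suspect, followed by doublets, then PCR chimeras or barcode misassignment. The quickest way to separate them is to plot mutant against reference UMI counts for each spiked cell, identifying those cells by expression or SNPs independently of U2AF1. Check reads per UMI too.

Ambient RNA typically gives one well supported mutant UMI in an otherwise wild-type cell. Look for mutant molecules in empty droplets, using the unfiltered barcodes, and traces of the mutant line's marker genes across the spiked cells. Requiring at least two mutant UMIs and about 20% of the cell's U2AF1 molecules is a reasonable starting filter. Next time, aim for over 90% viability, wash each line separately two or three times in PBS with 0.04% BSA, and mix just before loading.

Doublets have several mutant UMIs, larger libraries and substantial expression from both lines. Standard 10x runs give about 0.8% doublets per 1,000 cells recovered, so they could explain the whole 4% if the mutant line dominates the mix. Remove them using line-specific markers or souporcell, and load fewer cells or hashtag the lines next time.

Chimeras and misassigned barcodes tend to give mutant UMIs with very few reads, sometimes sharing a UMI with an abundant molecule in another cell. Require unambiguous barcodes and at least three reads per UMI with 80% agreement, which also removes most sequencing errors. If these are nanopore amplicons, also try a strict call set requiring each barcode and UMI pair to appear in the short-read expression data for U2AF1. This may remove spurious molecules that survive consensus calling, though it loses real ones too and won't fix ambient RNA or doublets. If the problem persists, reamplify from the saved cDNA with fewer cycles and longer extension, including a no-template control for carryover.

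If none of these fits, genotype DNA from the unmixed wild-type stock to check for cross-contamination. The mutant line looking fine doesn't tell you much, since stray mutant molecules are invisible there. It is useful for tuning, though: choose thresholds that bring the spiked cells below about 1% while retaining as many true mutant calls as possible.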